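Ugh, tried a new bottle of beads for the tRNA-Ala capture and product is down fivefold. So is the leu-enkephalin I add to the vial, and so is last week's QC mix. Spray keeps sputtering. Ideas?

Suspect the spray first. Last week's QC mix never touched the new beads, so the shared drop and sputtering point to a partly blocked or damaged emitter. Clean or replace it, check its position and gas flow, and rerun the QC.

If it still sputters, look for air or a leak, especially if the pressure is low or rippling. Purge the pumps and remake suspect fittings. Infusing fresh leu-enkephalin by syringe separates the possibilities: a strong, steady signal implicates the LC, sputtering implicates the source, and a steady but weak signal suggests the inlet needs cleaning.

Keep your samples frozen until the QC recovers, then reinject. If the ratio of product to leu-enkephalin matches earlier runs, the beads are fine.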